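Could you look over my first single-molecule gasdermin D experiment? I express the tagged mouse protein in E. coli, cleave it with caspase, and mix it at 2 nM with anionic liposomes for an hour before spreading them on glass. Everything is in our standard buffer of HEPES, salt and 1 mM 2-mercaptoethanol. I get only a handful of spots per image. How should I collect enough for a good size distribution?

Take out the mercaptoethanol before collecting more images. At this protein concentration it can sharply reduce stable membrane association, as can DTT and TCEP. Adding more protein would change the sizes you are measuring.

Exchange both protein and caspase into reductant-free saline. Not every lab sees the loss, so compare spots per area with and without mercaptoethanol, and analyze brightness afterward.

Also check whether your cysteines are already S-acylated, which can happen in E. coli. Block with N-ethylmaleimide, cleave with hydroxylamine, capture the freed thiols and blot, using no-hydroxylamine and C192A controls.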